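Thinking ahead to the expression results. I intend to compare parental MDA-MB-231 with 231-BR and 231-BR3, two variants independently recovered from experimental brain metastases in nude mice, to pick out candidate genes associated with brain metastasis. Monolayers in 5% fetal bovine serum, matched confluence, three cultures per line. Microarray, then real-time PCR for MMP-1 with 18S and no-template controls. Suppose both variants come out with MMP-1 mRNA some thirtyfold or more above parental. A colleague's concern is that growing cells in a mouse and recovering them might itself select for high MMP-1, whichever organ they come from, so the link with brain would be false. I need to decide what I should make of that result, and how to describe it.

Recovering cells from metastases selects for everything needed to survive in the mouse, colonise the organ and regrow in culture. Comparing those cells with the parental line under matched conditions picks out stable differences from that whole history, which is what a candidate screen is meant to do.

A thirtyfold rise is roughly five PCR cycles, far beyond normal technical variation. Finding it in two independent variants also makes a chance clonal quirk unlikely. MMP-1 would be a strong candidate.

Could mouse passage alone select for it? That is possible, and MMP-1 could well help tumours at other sites too. However, a gene can contribute to brain metastasis without being exclusive to it. The concern would be decisive for a claim of brain specificity, which would need variants recovered from other sites. It does not remove MMP-1 from a candidate list.

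I would write: “MMP-1 mRNA was at least thirtyfold higher in two independently derived brain-metastatic variants than in parental MDA-MB-231 cells, identifying it as a candidate gene associated with brain metastasis.”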